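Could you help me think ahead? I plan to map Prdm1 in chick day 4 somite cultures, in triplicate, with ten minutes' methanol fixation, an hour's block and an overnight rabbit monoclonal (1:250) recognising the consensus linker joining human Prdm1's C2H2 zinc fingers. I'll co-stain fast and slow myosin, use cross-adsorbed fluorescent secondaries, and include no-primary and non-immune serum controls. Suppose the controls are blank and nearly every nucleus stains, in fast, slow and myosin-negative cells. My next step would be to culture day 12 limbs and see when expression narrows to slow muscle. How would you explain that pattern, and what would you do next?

The likeliest explanation is that the antibody is staining many zinc finger proteins, so the pattern doesn't tell you where Prdm1 is. I would hold off on the day 12 limbs until you have a specific reagent.

The problem is the epitope. The consensus linker between C2H2 fingers, TGEKP and its close variants, occurs in hundreds of proteins, often several times in each. Most are nuclear, and every cell type expresses many of them. An antibody recognising that linker would be expected to stain nearly every nucleus whether or not Prdm1 is present, and being monoclonal doesn't help when the epitope itself is shared.

Your blank controls show that the secondaries and general rabbit immunoglobulin aren't sticking. They can't reveal which proteins the primary binds. Peptide competition wouldn't settle it either, since it would block binding to all of them.

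Prdm1 could still be broadly expressed at day 4, but this stain can't establish that. Older limbs would probably also stain almost everywhere, hiding any real restriction to slow muscle.

Next, get an antibody against a region unique to Prdm1, outside the fingers and conserved in chick. Check that it gives a band of the expected size and that its staining falls after Prdm1 knockdown. Then repeat the day 4 myosin co-stains, ideally alongside in situ hybridisation with a Prdm1-specific probe, before moving to later stages.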